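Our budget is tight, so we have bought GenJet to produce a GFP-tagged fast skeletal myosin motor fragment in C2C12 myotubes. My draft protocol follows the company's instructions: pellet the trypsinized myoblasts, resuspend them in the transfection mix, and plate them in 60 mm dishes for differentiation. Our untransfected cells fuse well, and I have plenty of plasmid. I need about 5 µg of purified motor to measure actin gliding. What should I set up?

First, change how the DNA goes in. Suspension treatment leaves even healthy C2C12 cells fusing badly, so you would recover very little motor. Keep the monolayer intact.

Seed 600,000 cells per dish and wait for approximately 95% confluence. For each dish, mix 5 µg plasmid and 20 µL GenJet in 500 µL serum-free DMEM, and rest it for 15 minutes at room temperature. Exchange the growth medium for a separate 500 µL serum-free DMEM, add the complexes dropwise, and incubate for 20 minutes at 37°C. Then add 5 mL warm growth medium.

After 3.5 hours, wash with PBS and give 5 mL differentiation medium: DMEM, 2% horse serum, 1 µM insulin, 25 mM HEPES, and 1% each of GlutaMAX, nonessential amino acids and antibiotic-antimycotic. Replace it every day and collect on day 7.

Budget for roughly a quarter of a microgram per dish, meaning at least twenty dishes. Yields vary widely and the evidence is slim, so purify a small batch first. Around half the motors may be inactive, and removing them can take two rounds of pelleting with actin and ATP.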